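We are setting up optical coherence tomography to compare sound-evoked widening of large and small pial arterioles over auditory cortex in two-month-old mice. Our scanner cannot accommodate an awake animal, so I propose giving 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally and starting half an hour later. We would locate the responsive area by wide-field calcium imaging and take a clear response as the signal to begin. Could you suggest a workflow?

An arteriole can barely respond to sound even when the surrounding wide-field calcium signal looks healthy. That is what your proposed sedation does, and changing the scanner cannot restore the missing dilation. The reduction is severe, though with just example recordings to go on I can't give you a percentage.

Plan on about 1% isoflurane. Avoid drifting above roughly 1.5%, where vascular responses tend to weaken. Extend the acquisition window, because dilation comes later than in awake mice, as well as being larger and more widespread. Describe the results as responses under anaesthesia.

Not all groups see the same drug effects, so run a check first. On a microscope that takes awake mice, measure resting diameter and evoked widening in the same arterioles awake, sedated and under 1% isoflurane, on different days. Include sedative plus gas if you would use both, since that combination's effect is unsettled.

Keep chlorprothixene if dilation holds up, and pilot another regimen if both drugs suppress it. If only the sedative suppresses it, go ahead with isoflurane alone.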